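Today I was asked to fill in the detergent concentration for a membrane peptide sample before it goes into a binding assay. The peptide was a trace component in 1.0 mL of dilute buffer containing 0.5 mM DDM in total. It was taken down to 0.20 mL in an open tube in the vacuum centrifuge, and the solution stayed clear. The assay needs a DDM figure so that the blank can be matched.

Copying 0.5 mM from the buffer label would leave the blank with a fifth of the detergent it needs. The volume fell fivefold, so my instinct is to multiply by five. Is there any reason not to?

That multiplication can fail after ultrafiltration. Dilute DDM can pass almost freely through a 50 kDa polyethersulfone concentrator despite its roughly 70 kDa micelles, while building up over regenerated cellulose of the same rating. For such a sample I would need a retention factor for the particular device and starting concentration.

This sample, though, was evaporated in a tube. There was no membrane and no filtrate, and DDM is not volatile, so the detergent had nowhere to go. Ordinary conservation of mass applies:

final concentration = 0.5 mM × 1.0 mL / 0.20 mL = 2.5 mM.

The starting figure was total DDM, so anything bound to the peptide is already counted. I will record 2.5 mM and make up the blank to match, with the buffer salts also five times stronger.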